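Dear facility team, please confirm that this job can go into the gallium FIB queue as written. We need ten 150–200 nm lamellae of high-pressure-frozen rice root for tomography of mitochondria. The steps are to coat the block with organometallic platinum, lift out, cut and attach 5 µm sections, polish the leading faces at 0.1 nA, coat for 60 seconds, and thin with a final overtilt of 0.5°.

Thank you for listing the steps. For each milling operation, we ask what covers the place where the beam goes in. Where nothing does, small irregularities are probably drawn out into long grooves, and a film grown over those grooves can contain voids that let later milling run unevenly.

Your first deposition covers the block, but cutting exposes a new top on every section. Your second comes after the polish. The polish therefore goes through unprotected tissue, and 0.1 nA may not save you from curtains across the cristae.

We would like to amend the request so that the tops are capped first. After attachment, we would deposit platinum for about 20 seconds with the grid perpendicular to the injector. We would then polish through the cap using a cleaning cross-section at 30 kV, 1 nA and a depth setting near 4 µm. Your 60-second face coat, at about 10°, and your thinning would follow unchanged.

Support for this is qualitative, and other facilities report mixed outcomes. Please allow one extra section as a pilot, and check it by cryo-TEM for a solid platinum band and minimal curtaining before we cap, polish and coat the other ten.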